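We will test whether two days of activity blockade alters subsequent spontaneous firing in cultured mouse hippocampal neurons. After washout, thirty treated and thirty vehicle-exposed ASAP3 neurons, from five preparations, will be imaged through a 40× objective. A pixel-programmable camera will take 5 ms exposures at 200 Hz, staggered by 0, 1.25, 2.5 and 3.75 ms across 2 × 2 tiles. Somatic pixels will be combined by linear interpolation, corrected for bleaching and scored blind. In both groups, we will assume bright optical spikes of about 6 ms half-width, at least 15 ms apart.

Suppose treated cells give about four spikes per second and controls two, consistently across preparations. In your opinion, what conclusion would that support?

The result would support the conclusion that two days of blockade roughly doubles spontaneous firing after washout, consistent with homeostatic compensation.

Exposures nearly as long as a spike could distort the counts if they hid events or fused neighbours, but neither is likely here. The staggered pixels begin an exposure every 1.25 ms, so each bright spike is sampled several times. Exposure and interpolation broaden a 6 ms spike to roughly 8 or 9 ms, leaving peaks 15 ms apart distinct. Any merging would also tend to undercount the faster cells, shrinking the difference. With vehicle controls, blind scoring and agreement across five preparations, the twofold increase is credible.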